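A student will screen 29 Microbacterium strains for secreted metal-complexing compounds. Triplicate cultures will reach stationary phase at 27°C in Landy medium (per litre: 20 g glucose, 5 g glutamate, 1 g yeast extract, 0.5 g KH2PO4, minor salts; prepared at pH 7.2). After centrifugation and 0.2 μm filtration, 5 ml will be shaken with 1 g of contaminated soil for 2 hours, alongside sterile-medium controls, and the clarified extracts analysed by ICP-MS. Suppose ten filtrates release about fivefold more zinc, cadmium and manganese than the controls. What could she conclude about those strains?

Let's start with what ICP-MS sees, which is dissolved metal, however it was released. To read that as complexation, we need the filtrate and sterile control to hold the soil at about the same pH.

Landy medium was developed for Bacillus, which can divert sugar into neutral products and reconsume its acids. We can't assume Microbacterium does likewise, since many strains produce acid from glucose. Here we have about 110 mM glucose against only 3.7 mM phosphate. Converting just a tenth of that sugar gives roughly 10–20 mM acid, enough to overwhelm the phosphate and bring the pH to around 5 or below. Glutamate consumption pushes the other way, so the final pH will vary by strain, while our sterile control stays near 7.

Would that give fivefold? Zinc, cadmium and manganese all desorb readily as pH falls, and a drop of one to two units in the slurry can be enough. A chalky soil could neutralise the acid, but we haven't been told we have one, and we are adding five millilitres to each gram. The trio itself fits acid leaching well, whereas strong chelators would often mobilise iron or copper too. Organic acids can also complex metals, but this comparison can't separate that from their acidity.

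So she can conclude that ten strains leave spent medium that mobilises these metals, with acidification the leading explanation. She hasn't yet shown that they secrete complexing compounds. We would measure the pH of the filtrates and final slurries, then repeat with sterile medium acidified to match, and with filtrates returned to the control pH using a weakly complexing buffer such as MOPS. Strains that still release extra metal at matched slurry pH are the candidates for a direct metal-binding assay.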